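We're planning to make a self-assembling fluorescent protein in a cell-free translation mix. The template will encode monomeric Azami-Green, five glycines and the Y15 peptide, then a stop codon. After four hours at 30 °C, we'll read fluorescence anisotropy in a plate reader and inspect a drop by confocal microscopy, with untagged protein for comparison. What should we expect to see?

Two aspects of the design limit any forecast: the assembling segment has nothing after it, and its cargo doesn't associate with itself. A short tag's performance belongs to the whole fusion. Its position can affect whether molecules gather at all, while contacts between cargoes probably help small clusters join into visible ones.

In mammalian cells, Y15 is a poor assembler at the extreme C-terminus of superfolder GFP. No one has established why, and your cargo and medium both differ, but I would suspect that your anisotropy will fall only slightly. I would also be unsurprised by a featureless image, because in cells tagged monomeric Azami-Green stays diffuse even when it does cluster. Together, those readings could persuade you that Y15 needs a living cell, when the construct might explain both.

Prepare two more templates, one with Y15 and the glycine linker ahead of the cargo, and one like yours with an HA epitope between Y15 and the stop. Use HA itself, as other tails may not work. Compare all three at matched protein concentration, subtracting a no-template blank from each polarization channel. If the position effect holds here, the new versions should give lower anisotropy than your original, even if all three look uniform. Confirm assembly by pelleting, against the untagged control. For particles that you can see, the best prospect is N-terminal Y15 on tetrameric Azami-Green.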